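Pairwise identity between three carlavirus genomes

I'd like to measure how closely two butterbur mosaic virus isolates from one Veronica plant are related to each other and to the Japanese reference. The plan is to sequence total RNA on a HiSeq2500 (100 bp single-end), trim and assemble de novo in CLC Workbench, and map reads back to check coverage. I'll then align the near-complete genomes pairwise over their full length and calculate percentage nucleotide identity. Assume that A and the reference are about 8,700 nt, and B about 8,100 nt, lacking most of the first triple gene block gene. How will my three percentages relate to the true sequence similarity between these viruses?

Percentage identity is the number of matching positions divided by the number compared. In a full-length alignment that counts gap columns, as CLC's pairwise comparison does, each deleted nucleotide scores as a difference, even if one event removed them all.

Is B's deletion large enough to matter? It occupies about 600 of 8,700 columns, or roughly 7%, so B could score only about 93% even if every remaining base matched. A true identity of 80% across shared sequence would appear as roughly 74.5%.

Your A–reference percentage will therefore reflect their similarity well, but both percentages involving B will understate shared-sequence identity by roughly five to seven points. Only those two comparisons carry the penalty, so it could reverse the ranking and make A seem closer to the Japanese reference than to B.

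Align all three genomes, trim them to common ends, remove the deleted region's columns from all three and recalculate. Report the deletion separately, using reads spanning its junction to confirm it.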